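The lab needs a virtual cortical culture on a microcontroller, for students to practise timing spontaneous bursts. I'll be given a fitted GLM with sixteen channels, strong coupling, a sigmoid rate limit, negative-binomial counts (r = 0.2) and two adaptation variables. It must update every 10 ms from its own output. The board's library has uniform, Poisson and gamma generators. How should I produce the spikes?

Whatever generator I choose will sit inside a loop that can latch on. A loop at full output cannot be pushed much higher, but a random gap can release it, so the frequency of gaps helps to set how long it stays on.

For my board, being latched means bursting. A plain Poisson call would get the conditional mean right while supplying only about half as many empty bins at a mean of one. The students would be timing inflated durations.

Negative-binomial noise probably does more to finish bursts than to launch them, which would explain why Poisson with the same weights gives plentiful, drawn-out events. Refitting for Poisson is no escape, as bursting then becomes very sparse. I'll use two calls per channel on every tick: a new g from Gamma(shape 0.2, scale 5), then a Poisson count with g times the model's mean. Before class, I'll check free-running durations against the culture's.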